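A disabled molecule can keep interactions that a missing one cannot.

In worms, a gene regulator with one altered amino acid can appear simply broken. It is actually stuck repressing its targets, and removing it restores their resting expression.

Likewise, an uncuttable site in the protein HCF-1 still grips the enzyme OGT, probably trapping it. Nearby sugar attachment falls, although deleting the site barely affects it.

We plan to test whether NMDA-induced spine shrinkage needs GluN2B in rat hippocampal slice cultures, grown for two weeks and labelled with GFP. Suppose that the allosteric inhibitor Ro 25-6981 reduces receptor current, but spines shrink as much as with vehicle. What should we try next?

| Component | What is impaired | What remains |
|---|---|---|
| Regulator | Activation | Repression |
| HCF-1 site | Cleavage | Enzyme binding |
| Inhibited receptor | Ion flow | Agonist binding |

The first two exaggerate a defect, whereas the third could conceal one, wrongly clearing GluN2B.

In acute slices from young mice, shrinkage depends on agonist binding to GluN2B and persists when Ro 25-6981 halves the current. For rat cultures, that is a suspicion to test. Apply the glutamate-site competitor conantokin-G at 2 µM, starting 40 minutes before imaging and continuing throughout. Alongside it, run vehicle, the general glutamate-site antagonist D-APV and the pore blocker MK-801. If the explanation carries over, MK-801 should spare shrinkage, while D-APV and conantokin-G should suppress it.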